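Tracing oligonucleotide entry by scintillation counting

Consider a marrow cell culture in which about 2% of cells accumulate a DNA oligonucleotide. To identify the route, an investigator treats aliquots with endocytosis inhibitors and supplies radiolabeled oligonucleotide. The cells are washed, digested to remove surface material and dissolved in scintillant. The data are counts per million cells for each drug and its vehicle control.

Simply comparing counts is unsafe because the vial pools all the cells. A drug can block uptake only in the competent few, but it can make any cell leaky, and surface digestion does not reliably remove the resulting signal. The treated-to-control ratio is approximately

R = r + kd/f,

where r is the proportion of true uptake remaining, f the competent fraction, d the newly leaky fraction, and k the cargo per leaky cell relative to a competent one. With f = 0.02 and k = 1, leakage in 2% of cells makes a complete block look like no effect. Such a culture would pass a routine viability test.

1. Measure f with a fluorescent version of the oligonucleotide after protease stripping, and confirm by confocal microscopy that it is inside.
2. Titrate several drugs per pathway, including nystatin and cytochalasin D in the panel. Repeat for every cell type, since a drug tolerated by one may damage another. Suspect damage if the positive fraction grows.
3. Include an impermeant dye during exposure to estimate d, and estimate k from probe brightness. Treat fluorescence across unrelated channels as damage.
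4. Choose doses with kd/f well below the decrease sought. This is the decisive step. To detect a halving here with k = 1, d must be well under 1%. Otherwise, sort intact cells or substitute another drug.
5. Digest with DNase and then proteinase K, count radioactivity and normalize to cell number.
6. Compare the result with positive-cell counts, since binding and entry can diverge.
7. Assign a route only when independent inhibitors reproducibly reduce internal cargo. A large rise leaves the pathway untested.

The damage explanation rests on limited, mainly cytological evidence, and the formula, dye check and sorting are untested safeguards. Check in your own culture whether extra counts accompany dye entry.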